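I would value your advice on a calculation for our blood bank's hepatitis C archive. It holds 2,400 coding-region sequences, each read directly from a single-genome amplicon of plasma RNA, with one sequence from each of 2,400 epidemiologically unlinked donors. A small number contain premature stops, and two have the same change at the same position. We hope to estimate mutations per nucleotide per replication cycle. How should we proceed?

Most people would count every stop and divide by the opportunities to make one, and that is the right approach for your archive.

It goes wrong when several genomes come from one host. A defective genome can leave descendants, probably with help from intact genomes in the same cell, so matching stops within a host usually count as one event. You have one genome per unlinked donor. No within-host family can be counted twice, and your matching stops count as two.

1. Screen for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If you find editing, give those targets their own rate and continue with the others.
2. Align the sequences by subtype. One genome cannot supply a donor's founder consensus, so infer the original codon from closely related sequences. Exclude positions where that inference is ambiguous from both numerator and denominator.
3. Record the donor, position and substitution for each premature stop produced by one base change. Count them all to obtain N.
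4. For each genome, count the single-base substitutions that could create a stop at scored sites. Add these over all 2,400 genomes, including those without stops, to obtain T.
5. Calculate μ = 3N/T. This assumes that the three possible substitutions at a nucleotide are equally likely.
6. Find exact Poisson limits for N and scale them by 3/T.
7. List the stops with your estimate. One matching pair is compatible with chance in a collection this large, whereas the same stop in many donors would call for checking for a hotspot or artifact.

Describe the result as probably somewhat high. A sampled stop may have arisen before the latest replication round, and errors from laboratory reverse transcription remain. Merging stops across donors would fix neither problem. If you can, check the figure against an independent estimate, such as one based on diversification early in infection.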